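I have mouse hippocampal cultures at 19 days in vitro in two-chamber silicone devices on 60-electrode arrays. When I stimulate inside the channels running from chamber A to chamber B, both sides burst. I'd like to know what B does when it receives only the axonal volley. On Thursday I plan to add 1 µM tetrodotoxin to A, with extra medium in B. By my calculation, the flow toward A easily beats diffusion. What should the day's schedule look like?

Change the drug before Thursday: use CPP with CNQX in A, each at 50 µM. Your calculation may fail in channels packed with axons, and with tetrodotoxin you risk losing about 90% of B's evoked responses while its spontaneous activity looks fine. Receptor antagonists can seep along those axons without making them inexcitable.

Begin with a spontaneous recording and 200 biphasic pulses (±800 mV, 260 µs per phase, one every 3 seconds). Repeat both after a sham exchange and again after dosing A. Keep B's surface about 2 mm above A's, and drop the first 20 minutes after each handling step.

Before finishing, tally each electrode's spikes from 10 to 300 ms after the pulses. You want A's bursts gone and B's counts close to baseline. Scattered intrinsic or antidromic spikes may remain in A, and B may peak somewhat earlier. A marked decline in B calls for a leakage check. The supporting evidence is modest, so make this comparison in every device, and remember that B's response still includes its own recurrent firing.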